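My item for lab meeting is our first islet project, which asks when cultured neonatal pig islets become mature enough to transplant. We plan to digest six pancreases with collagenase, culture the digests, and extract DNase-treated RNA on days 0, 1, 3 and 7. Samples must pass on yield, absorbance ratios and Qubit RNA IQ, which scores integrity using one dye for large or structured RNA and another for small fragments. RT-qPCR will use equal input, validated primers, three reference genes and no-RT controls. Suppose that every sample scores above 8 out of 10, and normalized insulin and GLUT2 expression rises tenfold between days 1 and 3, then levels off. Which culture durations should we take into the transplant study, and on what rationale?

The tempting reading is that beta cells mature by day 3 and gain nothing afterwards. That holds only if nothing else would produce the same curve. Genomic DNA, poor primers and unequal loading are unlikely explanations, given the controls.

Changing composition is harder to dismiss. Neonatal pancreatic digests are known to be mostly exocrine, and acinar cells die off over the first days of culture. If beta cells went from supplying 2 percent of the RNA to 20 percent, insulin and GLUT2 could both rise tenfold without any cell maturing. Reference genes expressed by every cell type would not correct this.

Those dying acinar cells also release abundant RNase, so the early RNA could be the most damaged. Scores above 8 appear to exclude that, but the dye responds to large or structured RNA, and cleaved ribosomal RNA can remain folded. Partly degraded samples might therefore pass, while yield and absorbance say little about length. Normalization would cancel equal damage across transcripts, making degradation less likely to explain the whole rise, but unequal damage could inflate it. Both effects would fade as the acinar tissue disappeared, producing the plateau too, and nothing in the design separates either from maturation.

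The existing RNA should therefore be run by capillary electrophoresis, and an aliquot of each culture fixed at every harvest to count the insulin-positive fraction. Smeared early RNA would disqualify those days as a baseline. Intact RNA with expression tracking beta cell fraction would favour enrichment. A rise well beyond that fraction would make maturation more plausible, although the loss of RNA-rich acinar cells could still contribute.

Even a real transcript plateau would not establish readiness, since neonatal pig islets are known to keep maturing for weeks after grafting. Days 3 and 7 should both go into the transplant study, with day 7 as the default and day 3 testing whether shorter culture suffices. The rationale is that they span a period of stable bulk expression, quite probably reached through exocrine loss, and graft function must decide between them.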